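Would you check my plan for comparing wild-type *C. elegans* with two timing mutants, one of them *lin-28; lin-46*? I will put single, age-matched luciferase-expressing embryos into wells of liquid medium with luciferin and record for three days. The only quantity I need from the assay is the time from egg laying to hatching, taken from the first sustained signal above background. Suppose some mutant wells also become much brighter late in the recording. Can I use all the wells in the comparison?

Yes, you can use every well that held one embryo and shows a clear onset of signal. Late brightening needs attention when the aim is to count molts or assign an animal's fate. In *lin-28; lin-46* double nulls in liquid, a steep rise can replace the fourth dip and accompanies failed shedding of the pharyngeal cuticle, which is easily mistaken for vulval bursting. A study of molting would therefore need to recover those worms and inspect their heads.

Your only measurement is hatching time, and hatching comes before every molt. Nothing that happens at the fourth molt can move a time point that has already passed.

Estimate background from the early readings in each well, and apply the same onset rule to all three strains. Subtract the time of egg laying from the onset time, allowing for any delay before the recording began. Distribute the strains across the plate so that they share the same temperature conditions. There is no need to stop the run for microscopy, so keep the late-brightening wells and compare the hatching times as planned.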